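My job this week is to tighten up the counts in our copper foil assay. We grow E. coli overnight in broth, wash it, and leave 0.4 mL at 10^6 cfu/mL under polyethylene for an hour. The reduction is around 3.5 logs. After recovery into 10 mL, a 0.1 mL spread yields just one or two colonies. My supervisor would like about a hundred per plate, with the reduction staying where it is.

I need roughly a hundred times more survivors, so I will load a hundred times more cells. Density × volume × 10^(−R), with R as the log reduction, gives 10^8 × 0.4 × 10^(−3.5). That is about 13,000 per foil, or 130 per plate.

I won't correct for copper bound by the added biomass. That arithmetic predicts a collapse in killing, whereas wet copper metal seems to kill a similar fraction over a wide span of densities.

The things to guard are the hour and the broth pre-culture. Shortening the exposure would lower R, and moving to agar would make the cells easier to kill. I will suspend them in 1/500 nutrient broth at every density.

Still, the sparse evidence concerns agar-grown cells, and not every lab finds the same. I will expose 10^6, 10^7 and 10^8 cfu/mL together, from three separate cultures, with time-matched inert controls and larger plated volumes at the low end. If the confidence interval for the slope of R against log10 density excludes a meaningful change, I will record 10^8 as our modified inoculum.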